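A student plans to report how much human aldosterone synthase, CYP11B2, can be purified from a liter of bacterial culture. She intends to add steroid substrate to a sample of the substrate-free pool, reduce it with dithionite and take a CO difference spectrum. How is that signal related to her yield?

In a 1 cm cell, (ΔA450 − ΔA490) / 0.091 gives micromolar CO complex, which equals total enzyme times the fraction converted. Yield therefore depends on that fraction. The related CYP11B1 reduces only partly when saturated with 11-deoxycorticosterone, and CYP11B2 can reduce incompletely too. Record absolute spectra, and estimate micromolar enzyme separately as A393 / 0.096 in an unreduced, substrate-saturated, high-spin sample. If conversion to the 448 nm band is complete and the values agree, keep the CO result. Otherwise, try 5 mM Cymal-5 in place of substrate, and meanwhile report the ferric estimate.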